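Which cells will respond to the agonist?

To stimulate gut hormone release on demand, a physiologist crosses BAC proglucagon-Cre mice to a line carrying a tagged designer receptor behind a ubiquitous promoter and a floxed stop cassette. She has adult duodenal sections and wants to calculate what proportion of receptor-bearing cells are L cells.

The stop cassette is excised permanently, so the tag records any past Cre activity. With this driver, tagged cells comprise GLP-1 cells (L), other epithelial cells (E) and villus-core cells (S), including hormone-negative mesenchyme that appears after birth. Specificity is therefore L/(L + E + S). Epithelial counting gives L/(L + E), an overestimate.

S is poorly quantified, so measure it by scoring the lamina propria across many villi. Stain for GLP-1, vimentin and α-smooth muscle actin, since chromogranin A, HuC/D and CD45 cannot identify mesenchyme. Tagged stromal cells could also respond to the agonist.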